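Quantitative PCR is used to judge whether papillomavirus has integrated into a chromosome, by looking for loss of signal where the viral circle has opened. A short target reports only disruptions within itself, so other integrations are scored as intact virus. Spreading coverage across the genome recovers many of them. In general, a test tied to one local feature misses cases that lack it.

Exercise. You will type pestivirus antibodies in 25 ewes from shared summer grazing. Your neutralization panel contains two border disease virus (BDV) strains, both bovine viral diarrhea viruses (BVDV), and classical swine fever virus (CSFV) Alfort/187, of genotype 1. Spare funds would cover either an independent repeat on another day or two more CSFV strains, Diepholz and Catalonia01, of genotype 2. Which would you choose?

Solution. As it stands, the panel samples a variable species at one point, and repeating a measurement preserves its blind spots. Alfort/187 is the short PCR target, and infection with a CSFV-related ovine pestivirus is the break outside it. Such sheep generally neutralize genotype 1 less well than BDV, so both runs would probably agree on the wrong virus.

Unlike a genome, antigenic variation cannot simply be covered from end to end. You need the particular fact, resting on few animals, that these sera neutralize genotype 2 strongly, possibly because of shared E2 epitopes.

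Choose the extra strains and run them in the first round, adding the ovine virus if possible. Keep both, since one serum can give severalfold different titers against them. Take the highest endpoint within each species. Accept probable BDV only if it outranks genotype 2 too, and send any fourfold genotype 2 lead over BDV and BVDV to the veterinary authority for exclusion of CSFV.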